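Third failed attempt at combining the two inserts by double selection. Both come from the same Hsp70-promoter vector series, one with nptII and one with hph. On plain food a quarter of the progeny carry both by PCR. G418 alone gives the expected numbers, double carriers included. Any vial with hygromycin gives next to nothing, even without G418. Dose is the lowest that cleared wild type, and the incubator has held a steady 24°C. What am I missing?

Most likely you're missing a heat shock. At 24°C you rely on basal Hsp70 activity, which can be enough for nptII yet too weak for hph to protect its carriers. It also varies with insertion site, even within one vector series, so test your own line. The crosses and nptII are working, and failure on hygromycin alone means you needn't invoke a drug interaction. Clearing wild type only shows that the dose kills, not that carriers can survive it, and lowering it risks escapers.

The quickest test is to put hph heterozygotes, the parental hph stock and wild type on zero, quarter, half and full doses, with and without heat shock. Give 30 minutes in a 37°C water bath 24 hours after setting up, repeat on days 3, 5 and 7, then remove the parents. Submerge the vials only three quarters, which heats eggs and larvae while helping the parents survive. Wild type needs the shocks too, so that you know selection still holds.

If heat shock rescues carriers, add it to the protocol, using the lowest dose that still clears wild type. On both drugs, expect about a quarter of the heat-shocked drug-free yield. If only homozygotes survive unshocked, one copy is too weak without induction. If carriers die just like wild type regardless, suspect a silenced, damaged or mislabelled cassette, which could still be PCR-positive. Sequence from the promoter through hph, or switch to an independent insertion.

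You can build the stock meanwhile without hygromycin. Select on G418, where about half the survivors should carry both inserts, set up single-fly crosses to balancers, and PCR each parent for hph once larvae appear.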